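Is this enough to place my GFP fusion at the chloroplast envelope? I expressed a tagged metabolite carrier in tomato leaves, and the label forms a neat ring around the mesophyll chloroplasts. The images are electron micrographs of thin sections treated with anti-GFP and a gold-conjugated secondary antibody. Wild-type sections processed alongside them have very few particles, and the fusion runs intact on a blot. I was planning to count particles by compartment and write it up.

Yes, carry on with your counts. Rings around chloroplasts can mislead in fluorescence images, where the organelle's own green emission can pass for GFP and must be distinguished by lifetime or spectrum. You detected gold with electrons, so that emission cannot contribute.

Sample fields systematically from independent plants, count particles per unit length of envelope and neighboring membranes, and compare them with wild type. Favor stretches where the membranes are well separated, since antibodies offset the gold from its target. Clear enrichment supports reporting the fusion at the envelope.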